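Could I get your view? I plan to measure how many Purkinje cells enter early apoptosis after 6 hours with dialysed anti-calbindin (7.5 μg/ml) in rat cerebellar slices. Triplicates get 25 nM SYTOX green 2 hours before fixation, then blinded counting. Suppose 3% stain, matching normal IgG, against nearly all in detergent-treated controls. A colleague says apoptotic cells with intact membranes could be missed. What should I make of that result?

The deciding issue is when a dying cell becomes visible to this dye. SYTOX green enters only after the plasma membrane fails, whereas early apoptotic cells activate caspases and expose phosphatidylserine with their membranes still sealed. The detergent control shows that the dye reaches and stains permeable cells, but says nothing about detecting that earlier stage.

This blind spot would matter little if affected cells lost membrane integrity well within the experiment. Here, however, the antibody must penetrate the slice, reach its intracellular target and trigger apoptosis, after which membrane failure usually takes further hours. At 6 hours, most cells that had entered apoptosis would probably still exclude SYTOX. A harmless antibody and one that had started apoptosis in a third of the cells could both give 3%.

The colleague is therefore right. The result shows no excess membrane damage by 6 hours, but leaves early apoptosis unmeasured. Measuring it requires cleaved caspase-3 staining or a live caspase probe alongside SYTOX, counting caspase-positive, SYTOX-negative Purkinje cells. Cells should be identified by an independent marker such as PCP4, since the treatment antibody could interfere with calbindin staining. An apoptosis inducer such as staurosporine supplies the appropriate positive control, and counts at 24 to 72 hours would reveal delayed death.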